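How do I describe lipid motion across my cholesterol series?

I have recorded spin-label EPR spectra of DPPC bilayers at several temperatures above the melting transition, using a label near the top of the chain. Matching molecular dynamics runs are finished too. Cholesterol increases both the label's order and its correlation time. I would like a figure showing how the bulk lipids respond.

The usual approach is to plot the label's time as a proxy for the lipids, but the two respond differently to cholesterol. In simulations, expect the label to take about twice as long while the upper host chain becomes much more ordered at nearly constant correlation time. Converting that order to time with a fixed-diffusion cone model also fails, because it predicts faster relaxation when slower diffusion actually offsets the smaller range.

Give order and time separate panels, each showing probe and host. For the probe, cross the two N–C bond vectors. For the host, cross the two C–H vectors at the corresponding sn-2 carbon. Normalise each to u and compute ⟨P2(u(0)·u(t))⟩ across molecules and time origins. After confirming a plateau, fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Plot S in one panel and wτ1 + (1 − w)τ2 in the other, refitting at every composition and temperature.

Not every lab finds this pattern. Test yours by predicting the EPR spectra and comparing host dynamics with NMR relaxation data.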